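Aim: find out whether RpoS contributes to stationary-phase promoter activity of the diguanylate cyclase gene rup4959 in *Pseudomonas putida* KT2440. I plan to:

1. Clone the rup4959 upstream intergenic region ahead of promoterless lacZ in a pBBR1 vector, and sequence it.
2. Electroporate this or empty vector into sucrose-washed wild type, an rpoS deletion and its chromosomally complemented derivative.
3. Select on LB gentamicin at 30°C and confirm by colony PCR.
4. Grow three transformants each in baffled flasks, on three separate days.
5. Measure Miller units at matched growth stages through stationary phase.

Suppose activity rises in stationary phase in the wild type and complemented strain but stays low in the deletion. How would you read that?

Miller assays were built around E. coli, so I first want to know whether the readout carries over to KT2440. It needs low background, cells that can be permeabilized, and an optical density that tracks biomass. KT2440 has no native LacZ, the usual permeabilization works, and the empty vector reveals any read-through in each strain. pBBR1 replicates in this host, and gentamicin selection at 30°C is suitable.

Clumping could distort the density readings, since extra diguanylate cyclase can make Pseudomonas aggregate. However, the construct carries only the upstream region, so it adds no copies of the enzyme. I also wonder whether stable LacZ could simply accumulate as growth slows and mimic induction. That should happen in the deletion too, and sampling at matched growth stages guards against a mere difference in timing.

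Could the mutant stay low for an unrelated reason? Cells lacking RpoS tolerate starvation less well, but that matters mainly in prolonged incubation, and the time course would show whether the strains diverge on entry into stationary phase. Restoration by chromosomal complementation argues strongly against polarity or a secondary mutation. Plasmid copy number can shift with growth phase, but it would need a large, RpoS-dependent shift to explain a missing induction, and nothing here suggests one. Finally, RpoS controls other regulators, so its effect could be indirect, but the aim asks only whether it contributes.

I would go ahead as planned and read that pattern as good evidence that RpoS contributes, directly or indirectly, to stationary-phase activity of the rup4959 promoter under these conditions. I am fairly confident that the risk of a misleading result is low.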